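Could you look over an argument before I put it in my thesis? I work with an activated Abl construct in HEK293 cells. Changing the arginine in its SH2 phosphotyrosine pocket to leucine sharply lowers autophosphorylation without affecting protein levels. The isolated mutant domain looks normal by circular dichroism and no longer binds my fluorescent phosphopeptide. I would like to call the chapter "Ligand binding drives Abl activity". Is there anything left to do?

Writing that title now would assign the whole drop to lost binding, when binding might explain all, some or none of it. In active Abl, the SH2 domain sits on the kinase N-lobe and stimulates it. Your leucine could alter that contact surface and still give a normal circular dichroism spectrum.

Start by listing the SH2 residues at that contact. Use the active structure, because autoinhibited Abl docks the domain elsewhere.

Next comes the experiment that matters most. Make both SH2 domains with ¹⁵N labelling and collect a ¹H-¹⁵N HSQC of each with no peptide in the tube. Dialyse them together to match pH and salt, and use the same concentration and temperature. If you lack backbone assignments, make ¹³C/¹⁵N protein to get them.

Don't stop at seeing nicely spread peaks, which only tells you the domain folds. Work out Δδ = √[ΔδH² + (0.14 × ΔδN)²] for every residue. Take the many nearly stationary peaks as background, and mark anything about two standard deviations above that, plus anything that disappears. Colour those residues on the structure.

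If the colour stays around the pocket, your interpretation gains real support. If it reaches the N-lobe contact, your mutant may have two defects. In that case, put other pocket substitutions through the same comparison, or see whether phosphopeptide stimulates purified enzyme with a wild-type SH2 domain.

Also disrupt the contact deliberately with a bulky side chain or reversed charge, check that peptide affinity holds, and assay activity. Begin on the SH2 side to avoid harming catalysis directly. You may have to flip neighbouring charges together. If you target a salt bridge, flip its partner too, since recovered activity argues strongly for the contact and against misfolding.

Should the interface peaks move, write that activity needs an intact pocket that appears coupled to the interface. Removing a charge can itself move peaks, so you won't have proved that the contact weakens. Direct evidence for this side effect is slim, which is why your own spectra should decide.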